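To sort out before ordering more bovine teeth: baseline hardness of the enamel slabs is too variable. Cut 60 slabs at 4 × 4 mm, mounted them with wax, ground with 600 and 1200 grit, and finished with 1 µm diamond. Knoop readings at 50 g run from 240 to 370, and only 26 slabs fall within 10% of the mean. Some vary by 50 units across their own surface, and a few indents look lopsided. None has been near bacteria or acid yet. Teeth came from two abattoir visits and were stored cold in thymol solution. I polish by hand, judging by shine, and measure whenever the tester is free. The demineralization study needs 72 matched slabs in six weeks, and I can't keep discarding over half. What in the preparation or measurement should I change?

My best bet is that the slabs aren't flat and firmly supported, since lopsided indents suggest tilt, rounding or give in the wax. I'll mount them on acrylic blocks with a thin layer of cyanoacrylate, after flattening the dentine side, and grind in a jig. Then I'll add 2500 grit and 3 µm steps, with fixed times and sonication between grades, checking scratches under the microscope.

First, I'll remount ten bad slabs and retest. If they improve, it was the wax. If not, I'll repolish them, and also test the reference block, where lopsided indents would implicate the tester.

Drying is the next suspect, because it raises hardness. I'll store slabs humid, blot them and read at a fixed interval, averaging five central indents 100 µm apart at 50 g for 10 seconds. Remaining differences probably reflect depth and tooth, so I'll cut from the middle of the labial face, remove a consistent 200 µm or so, and compare the two batches.

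Reworking the rejects comes first, but some loss is normal, so I'll order enough teeth now to reach about 110 slabs. If yield is still short by week three, I'll widen the window to 15%, randomize within hardness strata and express loss against each slab's own baseline.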